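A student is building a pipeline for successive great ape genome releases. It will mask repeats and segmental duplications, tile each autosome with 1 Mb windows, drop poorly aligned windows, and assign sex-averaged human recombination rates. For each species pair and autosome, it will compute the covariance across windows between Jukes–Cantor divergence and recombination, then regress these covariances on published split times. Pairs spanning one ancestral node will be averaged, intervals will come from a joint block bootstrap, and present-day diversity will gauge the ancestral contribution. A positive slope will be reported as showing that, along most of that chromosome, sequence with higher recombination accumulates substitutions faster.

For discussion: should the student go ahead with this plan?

We can write a window's divergence as twice the split time multiplied by its substitution rate, plus a contribution from ancestral polymorphism. Its covariance with recombination then has one part that grows with time and another reflecting linked selection in the ancestor. The regression sensibly separates them. Ancestral populations differed, but present-day diversity offers a rough check, while node averaging and the joint bootstrap address shared history.

Saturation is negligible at roughly one to three percent divergence. Hotspots move quickly between species, but megabase recombination rates are much better conserved, so the human map is a reasonable proxy.

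Now let's see which windows supply the covariance. Each contributes the product of two departures from the mean, and chromosome ends in apes tend to be high in both recombination and divergence. As a rough illustration, let a tenth of the windows sit 2 cM/Mb and 0.2 percentage points above the rest. They contribute 0.1 times 0.9 times 2 times 0.2, or 0.036. Give the interior standard deviations of 0.6 cM/Mb and 0.1 points, with a correlation of minus 0.2, and it contributes about minus 0.011. The total is positive even though the relationship is negative across nine tenths of the chromosome.

Because the excess at the ends reflects real substitution differences, including biased gene conversion, it grows with split time and enters the slope. Masking will not remove it, since it extends through megabases of unique sequence. The bootstrap may widen the interval, but it still describes a chromosome-wide total, which cannot tell us how widespread the relationship is.

I am confident that the proposed reading risks presenting a regional effect as a general one. The student should build the pipeline with one change: estimate the slope within consecutive segments of roughly 15 Mb, each centred on its own means, and claim “most of the chromosome” only where positive slopes are supported across most of its length.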